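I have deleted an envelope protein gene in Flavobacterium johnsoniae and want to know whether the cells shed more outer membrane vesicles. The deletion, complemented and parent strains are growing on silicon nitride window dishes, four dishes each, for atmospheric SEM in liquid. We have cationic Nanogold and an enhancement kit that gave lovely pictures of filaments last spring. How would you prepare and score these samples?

Most people would reach for the gold kit, enhance and start counting. That produces handsome cells while leaving vesicles faint, so your three strains could look alike even if they differ greatly. Surface labeling probably deposits too little metal on such small objects. The decisive addition is a membrane counterstain, the modified NCMIR sequence in steps 4–9.

Set aside two days and use a fume hood. Work at room temperature except overnight. Follow steps 2, 3 and 5–9 with distilled water washes, starting with three of three minutes each.

1. Fix for 30 minutes with 1% paraformaldehyde plus 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. Add 6 µM cationic 1.4 nm Nanogold for 20 minutes.
3. Run gold enhancement for 10 minutes.
4. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
5. Stain the lipid for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in the same buffer.
6. Add filtered 1% thiocarbohydrazide for 20 minutes to anchor further osmium.
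7. Follow with 2% aqueous osmium tetroxide for 30 minutes.
8. Hold overnight at 4 °C in 2% aqueous uranyl acetate.
9. Finish with 0.4% lead citrate for 2 minutes.
10. Image under roughly 10 mg/mL glucose at 30 kV, going up to about 20,000×.

Support for this stain is qualitative, and the share of vesicles it misses is unknown. Before believing a low count in the parent, view purified vesicles with and without counterstaining. Process a dish of medium to learn what precipitates look like, and verify budding by negative-stain TEM.

Score each strain per cell and per 100 µm². You will see only what stays within about 2–3 µm of the window, so assay the supernatant if you also want total release.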